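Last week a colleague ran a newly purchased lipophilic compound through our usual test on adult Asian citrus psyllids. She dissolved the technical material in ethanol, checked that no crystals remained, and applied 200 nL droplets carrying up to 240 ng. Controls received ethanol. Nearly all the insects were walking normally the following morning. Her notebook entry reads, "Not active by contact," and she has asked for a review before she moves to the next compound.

The handling looks sound, but the entry goes beyond the data because the compound was never tested with a surfactant. The absence of crystals establishes solubility only. A dissolved compound may still fail to get into a psyllid, and a trace of nonionic surfactant can turn an apparently harmless treatment into a lethal one, with potency shifting more than tenfold. She should repeat the assay with 0.01% Tween-80 before altering the solvent or the top dose.

First, she should make 100 µL of Tween-80 up to 10 mL in absolute ethanol, then make 100 µL of that up to 10 mL in ethanol again. The second solution is the working vehicle.

Next, she should dissolve the compound in it at 1.2 mg/mL, which is 240 ng divided by 200 nL. Serial dilution in that same vehicle to 80, 27, 9 and 3 ng keeps the surfactant constant. Controls must receive the Tween vehicle too. A parallel ethanol-only series needs its own ethanol control.

Each chilled adult then gets 200 nL on the abdomen. After a pilot to center the range, she should use around ten insects per dose in each of three cohorts and score them at 24 hours. Fewer than 10% of controls should die. Corrected mortality is (T − C)/(1 − C), with T the treated proportion dead and C that of the corresponding control. She can then fit the dose–response curve and record any LD50 together with its vehicle.

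A rescue is not guaranteed, since experience covers very few compounds, and the parallel series will settle the matter for hers. A response seen only with Tween identifies formulation as the obstacle. Two flat curves would justify trying different adjuvants, solvents, higher doses, synergists or injection. For now, the entry should read, "No toxicity detected up to 240 ng in ethanol alone."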